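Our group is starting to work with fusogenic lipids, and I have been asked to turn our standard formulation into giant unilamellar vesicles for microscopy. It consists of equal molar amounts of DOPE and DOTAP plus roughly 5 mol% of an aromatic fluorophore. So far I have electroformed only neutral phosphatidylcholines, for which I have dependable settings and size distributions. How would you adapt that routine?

Above all, arrange to refrigerate the chamber. Run the three-hour swelling at 2 to 4 °C, confirmed with a probe. Also plasma-clean the electrodes and increase the amplitude gradually between runs, but expect almost no usable vesicles from those two measures alone. Your fluorophore is abundant enough to alter lipid packing, favoring nonlamellar structures at ambient temperature and above. Cooling keeps the entire formulation lamellar, which is probably why it permits growth. The best temperature has not been established, so judge any adjustment by how many GUVs sediment in matched glucose.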